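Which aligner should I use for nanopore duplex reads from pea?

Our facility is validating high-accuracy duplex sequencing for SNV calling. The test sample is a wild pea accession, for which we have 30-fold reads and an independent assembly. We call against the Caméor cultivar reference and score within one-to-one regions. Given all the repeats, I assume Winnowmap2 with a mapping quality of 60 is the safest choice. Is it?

Repeat-aware alignment with strict filtering cannot rescue reads whose source is absent from Caméor. They reach quality 60 on related repeats inside scored regions, potentially doing more damage than polyploidy. Expect minimap2 to beat Winnowmap2 on F1 here, although they are level in humans. Support for that ranking is slim, so compare them on your duplex data. Then simulate reads from your accession at 10- and 30-fold. Call variants before and after keeping only reads drawn mostly from one-to-one regions. Restored precision that no longer drops with coverage implicates mismapping.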